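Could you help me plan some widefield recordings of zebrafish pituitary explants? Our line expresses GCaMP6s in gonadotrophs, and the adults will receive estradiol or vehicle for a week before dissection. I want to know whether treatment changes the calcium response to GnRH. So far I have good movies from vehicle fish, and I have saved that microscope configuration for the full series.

An indicator's resting brightness depends on calcium between events as well as on the amount of indicator, and hormones may alter either. Mouse arcuate kisspeptin neurons can be severalfold brighter after gonadectomy. That evidence is narrow and does not predict what your fish will do, so test before adopting the saved configuration.

Apply your highest GnRH concentration to pilot explants from both treatments, looking for clipped peaks and for baselines lost in noise. Also compare background-subtracted resting fluorescence at one shared, nonsaturating setting.

If one configuration serves both groups, use it. Otherwise, fix exposure and gain, and vary the light until the baseline histograms match. Begin with the 90th percentile of pixel intensity under about 30% of the camera's range, then recheck peaks and bleaching. Log the measured power, since matched images conceal any original difference.

Report (F − F0)/F0, where F0 is resting fluorescence, with thresholds scaled to each cell's noise. Show resting brightness alongside it, because a higher baseline makes an equal rise look smaller.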